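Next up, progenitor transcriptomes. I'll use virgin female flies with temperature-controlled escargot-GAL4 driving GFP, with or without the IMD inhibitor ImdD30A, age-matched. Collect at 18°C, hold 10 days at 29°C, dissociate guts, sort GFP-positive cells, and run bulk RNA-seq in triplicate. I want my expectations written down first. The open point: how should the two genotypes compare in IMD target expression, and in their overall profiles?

Gut bacteria provide a low, continuing IMD stimulus in conventionally reared flies, and uncleavable ImdD30A interferes with its transmission. Ten days at 29°C is ample for induction, and sorting selects the cells that express the inhibitor.

Enteroendocrine contamination could complicate the comparison, since some of these cells express escargot or briefly retain GFP. They should be a small minority beside stem cells and enteroblasts. A shift in their share could move abundant hormone transcripts, but would have to be large to explain reduced IMD targets or broad progenitor changes. A coordinated rise in prospero, Tachykinin and Allatostatin transcripts would flag it.

Dissociation can also induce stress and immune genes. Both genotypes receive the same handling, and the inhibitor persists throughout, so this might widen the IMD gap somewhat but should not reverse it.

The expectation to record is lower IMD target expression with ImdD30A, most plausibly in feedback genes such as pirk and the amidase PGRPs, with antimicrobial peptides low and more variable. Overall profiles should separate by genotype while both retain progenitor identity. Differences should extend beyond immunity into growth, metabolism and stem-cell regulation, at a rough estimate involving hundreds of genes.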